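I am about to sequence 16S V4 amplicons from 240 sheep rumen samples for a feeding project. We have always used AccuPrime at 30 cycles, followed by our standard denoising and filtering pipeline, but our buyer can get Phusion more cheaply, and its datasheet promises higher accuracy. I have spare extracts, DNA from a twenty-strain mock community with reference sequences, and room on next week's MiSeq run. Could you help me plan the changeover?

The usual approach is to adopt the enzyme with the better fidelity rating, but that rating covers only miscopied bases. It does not predict chimeras, which form when unfinished strands prime on related templates. Phusion could halve your raw base errors while making several times more chimeras. Denoising removes roughly nine tenths of base errors, whereas chimera callers miss many chimeras, so that would be a poor trade. Measure both before you switch.

1. Compare AccuPrime with Phusion. Add KAPA HiFi if you can, since it tends to make few chimeras, although it can give low yields and primer dimers.
2. Amplify the mock and several representative rumen extracts with each enzyme at 30 cycles and at lower numbers, such as 20 and 25. Record usable yield and sequence the products.
3. Generate every possible two-parent chimera from the mock's V4 references. Before any chimera removal, flag mock reads that are at least three bases closer to a chimera than to any single reference.
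4. Calculate the chimera percentage as 100 × flagged reads / total reads. This is the figure most likely to decide the matter.
5. On the remaining reads, calculate the base error rate against the references, before and after denoising.
6. Run your routine chimera caller on the same mock reads and note what fraction of the flagged reads it catches. A caller that removes little may simply be detecting little.
7. Choose on chimeras, denoised errors and usable yield. Take the fewest cycles that give enough product, since both artefacts grow with cycling, and establish a new quality baseline after any change.

The evidence behind these enzyme rankings is narrow and does not separate enzyme from buffer or cycling programme, so let your own run decide. The gaps may differ in rumen extracts, and another formulation under the same brand needs its own test.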